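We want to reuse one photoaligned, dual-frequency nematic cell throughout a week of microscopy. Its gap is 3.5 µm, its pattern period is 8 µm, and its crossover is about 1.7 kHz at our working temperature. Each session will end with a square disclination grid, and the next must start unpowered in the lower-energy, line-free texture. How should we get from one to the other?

The difficulty is that your starting state is trapped, even though your destination has lower energy. Pushing most of a system into a new orientation need not carry it over the barrier. Remnants probably persist and rebuild the old arrangement when the push ends.

The tempting push here is a low-frequency field, which stands the director upright. The grid can partly return afterwards, so sessions would begin with leftovers from earlier ones. Extra voltage is no dependable cure.

Disrupt the lines before aligning the bulk. Although the dielectric anisotropy vanishes at crossover, driving near it produces strong director fluctuations, for reasons not yet established. Apply 8 Vrms at 5 kHz and sweep down to 1 kHz at constant amplitude, allowing tens of seconds and watching for breakup. If lines survive, slow down or raise the voltage a little. Hold between 100 Hz and 1 kHz until the cell is mostly vertical and free of lines, then switch off. Inspect after relaxation, also without polarizers, and repeat the reset if patches of periodic grid appear.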